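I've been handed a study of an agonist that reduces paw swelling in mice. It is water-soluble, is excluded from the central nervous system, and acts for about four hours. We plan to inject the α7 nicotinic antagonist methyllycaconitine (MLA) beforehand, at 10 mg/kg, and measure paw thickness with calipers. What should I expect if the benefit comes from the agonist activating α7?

An injected antagonist makes me pause, because targets behind a seal escape a reagent and then seem not to matter. It's why cells inside a worm larva stay unstained when the cuticle keeps antibodies out.

The blood–brain barrier can do that to MLA, leaving brain occupancy near 16% at this dose. Labs disagree, so for a centrally acting drug I'd check occupancy before trusting a negative, and consider NS-6740, which reaches about 98%.

Most brain receptors may well stay free in these mice too. But they could mislead me only if our agonist reached them, and it doesn't. The receptors it can activate are peripheral, where MLA has access. I expect MLA to reduce the benefit, bringing swelling back towards control levels. I'll proceed with vehicle, agonist, MLA and combined groups.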